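A mouse geneticist naturally assumes that a purchased rd6 colony, cleared of the usual contaminating alleles, shows the retinal damage caused by rd6 alone. It may also carry rd10, which the routine tests miss. Animals inheriting two copies degenerate rapidly, making a slow disease look severe.

A cell biologist just as naturally expects HepG2 cells to make the widespread enzyme NSD1. They contain almost none of its RNA, so changes after a knockdown are probably noise or off-target effects, though they may be listed as the enzyme's targets. Both workers inherit a defect with their material and interpret it as a result.

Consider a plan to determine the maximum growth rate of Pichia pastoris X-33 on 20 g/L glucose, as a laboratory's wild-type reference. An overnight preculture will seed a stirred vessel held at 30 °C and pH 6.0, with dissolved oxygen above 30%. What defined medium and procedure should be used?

Once more, a supplier's description is substituting for a test, leaving any unlisted defect free to set the outcome. X-33 resembles the mice in passing a routine screen, here growth on dropout plates, and HepG2 in being short of an activity taken for granted. In plain minimal medium, slow histidine synthesis would be recorded as a low ceiling for growth on glucose.

X-33 carries a defective His4 (C557G), which, unlike those faults, can be bypassed through the medium. Add filter-sterilized L-histidine to both preculture and vessel. The expected 10 g/L of dry cells needs 100–150 mg/L, well above the customary 40. Start at 150 mg/L, fit hourly ln(OD) readings, and accept the dose if doubling it adds nothing. Because histidine cannot correct over 70 other mutations inherited from GS115, measure the wild-type reference in Y-11430 (CBS7435).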